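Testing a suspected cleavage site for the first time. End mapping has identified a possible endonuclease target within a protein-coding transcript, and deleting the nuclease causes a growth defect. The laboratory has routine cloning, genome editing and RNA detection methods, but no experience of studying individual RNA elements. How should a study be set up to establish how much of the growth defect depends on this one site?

Make the site uncleavable at the endogenous locus without changing the protein, then ask how much of the deletion's growth defect that reproduces.

1. Confirm cleavage by northern blot, probing either side of the site in wild-type and nuclease-deleted cells. Disabling Xrn1 or its equivalent can reveal unstable fragments.
2. Design two or three independent synonymous mutants that disrupt the likely recognition sequence or structure. Avoid rare codons and new splice acceptors (CAG or TAG, especially after pyrimidines), and include a nearby synonymous control. Also make a small in-frame deletion, checking that the protein still works.
3. Check that cleavage is lost and hasn't simply moved, and measure full-length RNA and protein.
4. Compare wild type, site mutants, nuclease deletion and double mutants, using three independent clones each and exponential growth rates. Use competition assays if differences are small.
5. Divide the site mutant's growth rate deficit by the nuclease deletion's to estimate the site's contribution. The mutation should add nothing in the nuclease deletion background; if it does, it has other effects.

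A full match suggests this site explains most of the defect, while normal growth despite blocked cleavage usually points to other or redundant targets. In budding yeast, though, a new acceptor paired with an upstream donor can divert the transcript into decay, understating the site's contribution. How often is unknown, so if alleles disagree, check for new junctions by RT-PCR and use an allele without them. Confirm that restoring the nuclease rescues its deletion and that a catalytically dead version doesn't.

If the transcript accumulates without cleavage, lowering it to normal in the nuclease deletion is a strong complementary test. If your edits cannot block cutting, this also becomes your best fallback.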